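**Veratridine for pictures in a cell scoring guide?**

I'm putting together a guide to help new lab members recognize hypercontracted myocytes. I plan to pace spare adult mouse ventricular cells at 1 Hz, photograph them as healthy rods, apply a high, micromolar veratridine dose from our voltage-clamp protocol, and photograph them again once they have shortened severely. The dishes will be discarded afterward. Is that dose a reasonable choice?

Go ahead with the high dose. It would be a concern if you were testing drug rescue of unpaced calcium transients. For that you would start at 20 nmol/L, which triggers them within minutes in healthy adult mouse myocytes paced at 1 Hz, because higher doses appear to cause irreversible calcium overload and hypercontracture. But hypercontracture is exactly what you want to photograph, and none of your cells needs to recover. Take the healthy pictures first, add your planned solution, and keep the clearest examples of lasting shortening for the guide.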